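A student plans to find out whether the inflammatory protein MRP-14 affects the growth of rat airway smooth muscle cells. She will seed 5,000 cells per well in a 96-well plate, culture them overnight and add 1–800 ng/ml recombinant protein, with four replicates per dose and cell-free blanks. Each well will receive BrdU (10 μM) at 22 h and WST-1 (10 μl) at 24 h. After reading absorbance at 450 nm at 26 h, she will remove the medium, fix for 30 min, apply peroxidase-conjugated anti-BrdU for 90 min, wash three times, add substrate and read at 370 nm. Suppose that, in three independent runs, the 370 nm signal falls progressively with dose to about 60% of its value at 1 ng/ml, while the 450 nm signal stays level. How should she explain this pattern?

I read the 370 nm signal as DNA synthesis during hours 22 to 26, and the 450 nm signal as the total reducing activity of the cells present. They needn't move together. If fewer cells enter S phase late in a one-day treatment, few divisions will have been lost by 26 h, and cells that have stopped cycling still reduce WST-1.

If that reading proved wrong despite clean blanks, where would I look? Cell-free wells can't reveal an effect of WST-1 on the cells, and it is present for half the labelling period. Its electron mediator could impose some redox stress, or leftover colour could affect detection. But every well gets the same exposure, and the level 450 nm signal indicates similar formazan production throughout. The product is water-soluble and leaves with the medium, fixative and washes. To manufacture a graded 40% fall, WST-1 would have to interfere much more strongly as MRP-14 rises, within just two hours. I think that unlikely, and a uniform effect would leave the relative pattern intact.

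The blanks would also miss something active in the protein stock, such as its buffer or endotoxin. At 800 ng/ml or less, an ordinary low-endotoxin stock should contribute very little of either, so I would check the specification and dilution without making this my explanation.

She should conclude that MRP-14 dose-dependently reduces DNA synthesis, by about 40% relative to 1 ng/ml, with no detectable loss of viable-cell metabolic activity. That points to slowed proliferation without substantial killing, measured before cell numbers have diverged much. She would need a zero-dose well to express the effect relative to untreated cells, and counts at 48 to 72 h should show the growth deficit if the inhibition persists.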